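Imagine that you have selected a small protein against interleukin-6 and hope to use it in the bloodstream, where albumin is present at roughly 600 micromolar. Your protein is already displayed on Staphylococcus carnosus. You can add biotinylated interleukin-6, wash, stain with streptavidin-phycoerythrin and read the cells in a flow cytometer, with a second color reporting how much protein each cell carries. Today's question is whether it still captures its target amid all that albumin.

Most people would add albumin, subtract a negative control and take a flat line as success. The flaw is that the line for no competition may slope upward. At hundreds of micromolar, albumin can raise the signal from cells that bind target while non-binders stay at background. Subtraction leaves that rise in place, where it can imitate better affinity or cover a real loss.

So your most important decision comes first. Choose a reference that binds interleukin-6 but not albumin, ideally built on a different scaffold. Make sure your display tag does not bind albumin either.

Second, fix the target concentration and prepare albumin at zero, 20, 150, 300, 450 and 600 micromolar. At every one of those, run the candidate, the reference, the parental scaffold and a binder of something irrelevant.

Third, look at the controls. If the negatives climb, suspect nonspecific staining. If they stay down while both binders climb, you have an assay effect. If your candidate drops while the reference holds or climbs, suspect competition.

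Fourth, subtract background and divide by display. Divide that value by its albumin-free counterpart to get R. The candidate's R over the reference's R is Q, and Q near one means they tolerate albumin equally. This is an unvalidated approximation that assumes both get the same proportional boost, so match their occupancy and try another reference.

Fifth, compare any decline with mutually exclusive binding, where occupancy equals T/[T + Kt(1 + A/Ka)]. T and A are free target and albumin, and Kt and Ka are their dissociation constants. Notice that albumin binding too weak to detect at a few micromolar can matter at 600. Tight, exclusive binding will simply collapse the signal.

The evidence for the rise comes from a single target, and its cause is unsettled, so let your reference tell you its size. Report a shared rise as retained binding. To claim altered affinity, you need kinetics or target titrations with separately fitted plateaus.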